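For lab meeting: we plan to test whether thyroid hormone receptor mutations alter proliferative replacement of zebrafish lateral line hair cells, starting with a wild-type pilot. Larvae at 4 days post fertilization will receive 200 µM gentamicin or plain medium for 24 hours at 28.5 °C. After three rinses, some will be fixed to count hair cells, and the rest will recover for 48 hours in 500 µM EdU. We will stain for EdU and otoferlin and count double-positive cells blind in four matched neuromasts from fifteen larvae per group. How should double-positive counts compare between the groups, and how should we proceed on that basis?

A double-positive cell is a hair cell whose precursor copied its DNA while EdU was present and which then differentiated enough to express otoferlin. Neuromasts are still growing at this age, so I expect a few in controls. Gentamicin at 200 µM for a day should kill most mature hair cells, and replacements come mainly from dividing support cells, so I expect more in treated larvae.

Could I get that excess without replacement? DNA repair incorporates little EdU compared with replication, and the controls account for ordinary growth. Labelled support cells lie close to hair cells, but otoferlin outlines the cell body well enough to assign nuclei. None of these worries me much.

A low count is harder to read. Failed killing would show in the larvae fixed at washout, and 48 hours is enough for many new hair cells to differentiate. But a precursor that finished its last S phase before washout gives unlabelled daughters, which look just like survivors or cells made without division. At this dose, death should begin within hours, and as I recall, support cell proliferation peaks roughly 15 to 20 hours after acute aminoglycoside injury. Gentamicin's slower killing probably spreads that response out, but a substantial share could still precede the EdU.

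That might only shrink the difference in my pilot. In the eventual comparison, though, a mutant that merely responds late would put more divisions inside the labelling window and could appear to regenerate better. Starting EdU earlier closes the gap, at the cost of another day of developmental labelling, which the controls will measure.

I expect treated larvae to exceed controls, but the present schedule risks undercounting proliferative replacement, by an amount that depends on my remembered timing. I would run the pilot with EdU in both groups from the start of exposure through recovery, keeping everything else as planned.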